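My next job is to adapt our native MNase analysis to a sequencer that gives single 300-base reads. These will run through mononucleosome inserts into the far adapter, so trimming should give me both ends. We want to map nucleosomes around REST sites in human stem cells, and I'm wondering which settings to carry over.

I should plot insert length against motif distance before reusing 130–200 bp. Whatever the sequencer, REST sites can leave central fragments reaching into that range. My guide of 122–137 bp is provisional, being averaged from a single iPSC line and its neural progenitors. Given overlap, I'll map arrays with approximately 162–188 bp and keep a separate central track, since the longer selection might miss fragile nucleosomes. Labs' results diverge on whether factor or nucleosome protects such centers. I'll request H3 and REST ChIP under our conditions before claiming either.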